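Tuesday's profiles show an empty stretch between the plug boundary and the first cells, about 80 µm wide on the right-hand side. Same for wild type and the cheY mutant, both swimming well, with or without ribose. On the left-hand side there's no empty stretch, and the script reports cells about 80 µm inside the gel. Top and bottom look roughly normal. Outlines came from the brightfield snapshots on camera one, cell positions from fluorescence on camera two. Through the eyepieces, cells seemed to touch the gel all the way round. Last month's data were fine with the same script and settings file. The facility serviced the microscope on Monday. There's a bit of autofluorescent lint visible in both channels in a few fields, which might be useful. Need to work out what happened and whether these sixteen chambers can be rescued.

Your two cameras were almost certainly shifted relative to each other during Monday's service, while the script kept using the old alignment. A sideways offset of about 80 µm gives a gap on one side, an equal overlap on the other, and little change at top and bottom. All sixteen chambers should be recoverable.

Overlay the lint from both channels. It should show the same displacement, whereas last month's images should line up. Match several distinct points spread across the field and fit a translation, adding rotation or scale only if systematic errors remain. Test the correction on lint you left out of the fit, ideally from early and late in the session. If it holds to within a pixel or two, apply it to all the outlines and rerun from the raw images, since the old mask may have excluded real cells. Save it in a new, dated settings file and keep the old one for earlier data.

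If there's too little lint, image a slide of fluorescent beads visible on both cameras, using Tuesday's objective and binning. Ask the facility not to adjust anything until you've done this. Avoid aligning the cells to the gel edge, because that builds an assumption into the profile you're measuring. The same bead slide will give you a quick check after future services.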